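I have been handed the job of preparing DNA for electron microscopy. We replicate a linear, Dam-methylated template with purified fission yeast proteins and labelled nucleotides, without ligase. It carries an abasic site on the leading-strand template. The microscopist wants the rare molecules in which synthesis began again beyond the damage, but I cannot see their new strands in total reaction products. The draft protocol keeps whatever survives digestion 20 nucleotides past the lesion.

A hasty preparation would pass off lagging-strand daughters as re-primed molecules, since they too can survive that cut. Checking for duplex DNA far downstream would falsely reassure me, because both kinds have it.

I need to exploit the length of re-priming gaps, which can exceed 85 nucleotides. I will put unique sites for three duplex-specific enzymes at roughly 20, 50 and 85 nucleotides, leaving several kilobases beyond them so that daughters unwound without restart separate from full-length DNA.

After trimming near the origin, I will electroelute the full-length band. Aliquots will get DpnI plus the nearest one, two or three enzymes, followed by native and then denaturing electrophoresis. Within the resistant band, I want a stalled strand and a restart strand, designed to differ in length. Okazaki fragments of a few hundred nucleotides mean contamination. I will use the shortest window that clears them and keeps both wanted strands, which must vanish without damage or without origin firing.

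The distances come from qualitative evidence in one system, so this series is my calibration. I must also tell the microscopist that short gaps will be missing.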